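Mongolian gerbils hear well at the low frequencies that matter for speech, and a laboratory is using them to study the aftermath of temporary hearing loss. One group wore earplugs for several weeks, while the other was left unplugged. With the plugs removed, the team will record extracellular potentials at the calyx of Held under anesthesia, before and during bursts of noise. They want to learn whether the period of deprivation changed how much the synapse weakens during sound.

Begin with what the synapse does between stimuli. It keeps transmitting, because auditory neurons fire without sound. Let x be its available fraction of resources, f the fraction used per spike, and τ the refilling time constant. At firing rate r,

dx/dt = (1 − x)/τ − frx.

The steady state is x = 1/(1 + fτr). The baseline is set by the spontaneous rate s, and the late response by the evoked rate e, so

late strength/baseline strength ≈ (1 + fτs)/(1 + fτe).

As s approaches e, visible depression vanishes. A comparison of group means could therefore miss a synaptic change, or report one when plugging merely altered spontaneous firing. The procedure follows from this.

1. Run a pilot measuring spontaneous rates and depression, and choose a stock, age and anesthetic that supply quiet cells. In mice, this reasoning favors young adult C57BL/6J over 129S2 × C57BL/6J hybrids, which fire about twice as fast and hardly depress further. That evidence is slim, and its numbers may not hold in gerbils.
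2. Check auditory brainstem responses, since residual hearing loss could lower e.
3. Measure s in every cell, and base animal numbers on the pilot's yield of quiet ones.
4. Start with 400 ms broadband bursts at 80 dB SPL and confirm sustained firing. Add a second burst after 40–1280 ms, in 4 s sweeps, to follow recovery.
5. Take the EPSP's steepest rising slope as strength, because the spike obscures its peak. Divide the average in the last 50 ms by the pre-sound average.
6. Graph that ratio against s. The model predicts an upward trend. Compare groups separately in quiet and active cells, treating the mouse boundary of 20 Hz as provisional.
7. Verify that s and e are similar between groups before attributing any difference to the synapse.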